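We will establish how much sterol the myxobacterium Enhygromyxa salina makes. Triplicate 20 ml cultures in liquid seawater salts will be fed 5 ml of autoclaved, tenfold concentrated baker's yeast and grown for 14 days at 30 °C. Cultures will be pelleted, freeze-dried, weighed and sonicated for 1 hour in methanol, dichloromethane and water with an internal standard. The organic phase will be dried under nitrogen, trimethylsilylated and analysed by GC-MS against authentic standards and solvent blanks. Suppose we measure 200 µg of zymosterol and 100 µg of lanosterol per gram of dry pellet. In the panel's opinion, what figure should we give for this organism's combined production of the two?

Adding the two gives me 300 µg per gram, but I need to know whose sterol and whose gram that is. The food is baker's yeast, which makes both lanosterol and zymosterol on the way to ergosterol. Autoclaving kills the yeast without removing its sterols, and uneaten cells and debris will spin down with the bacteria.

Is that enough to matter? Yeast contains very roughly 5 to 20 mg of sterol per gram dry weight, and these two intermediates can each make up a few percent or more. Much is esterified and would be missed without hydrolysis, but even the free portion could reach hundreds of micrograms per gram, and bacterial digestion could release more. That is the same size as the whole signal. With 5 ml of concentrated yeast going into a 20 ml culture, I can't treat the food as a trace input. Fourteen days of feeding may clear the cells, but their insoluble sterols can remain in debris or enter bacterial membranes. Residual yeast also adds to the pellet weight.

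I also wonder about sterols from solvents or handling. Those would mostly be cholesterol, and the solvent blanks should reveal them, so that worries me little. However, those blanks contain no yeast, and authentic standards confirm identity without showing origin.

I would therefore give no production figure from this experiment. The 300 µg/g is the extractable content of a mixed pellet, and yeast could account for much or all of it, even if E. salina makes these sterols too. I would regrow it on sterol-free food, such as autoclaved E. coli raised in defined medium, for several passages, with an uninoculated food control processed identically. Ergosterol in the present extracts would flag yeast carryover, but simply subtracting a yeast control would be unreliable because the bacteria digest and may transform that material.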